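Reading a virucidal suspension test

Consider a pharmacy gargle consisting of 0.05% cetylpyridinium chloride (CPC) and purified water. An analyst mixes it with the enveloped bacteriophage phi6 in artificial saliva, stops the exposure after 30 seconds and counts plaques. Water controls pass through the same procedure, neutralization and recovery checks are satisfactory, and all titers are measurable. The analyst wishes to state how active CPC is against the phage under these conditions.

Most people would calculate log10(control titer / treated titer) and credit the result to CPC, and here they would be right. That attribution becomes unsafe when a product contains other ingredients that can suppress its active, as benzoate can suppress CPC. The active must then be tested alone and with those ingredients added back. This gargle contains only CPC and water, so the active has already been tested alone. The analyst should report the reduction as CPC's, stating the final concentration, organism, soil load and contact time.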